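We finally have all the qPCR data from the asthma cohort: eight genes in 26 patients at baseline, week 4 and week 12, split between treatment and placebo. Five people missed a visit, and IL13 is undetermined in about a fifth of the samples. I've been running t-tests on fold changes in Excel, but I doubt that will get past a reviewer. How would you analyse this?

I'd fit a linear mixed model to the ΔCt values for each gene, converting to fold changes only for reporting. Fold changes are skewed, and separate t-tests handle repeated visits poorly. Average the technical replicates, subtract the mean Ct of your reference genes, and check that those references don't shift with treatment.

Assuming patients were randomised, model weeks 4 and 12 with baseline as a covariate. In R, using lme4 and lmerTest, that is lmer(dCt ~ baseline_dCt + treatment * visit + (1 | patient)), with visit as a factor. Use emmeans with Kenward-Roger degrees of freedom to get treatment minus placebo at each visit, and inspect the residuals. The fold change is 2^(−difference), with the confidence limits converted the same way.

Keep the five people who missed a visit, as the model uses their remaining data, assuming the visits are missing at random. Report the reasons, particularly any exacerbations. If anyone lacks baseline, model all three visits as outcomes and compare changes from baseline between arms instead.

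For IL13, don't drop the undetermined values or set them to 40, since both introduce bias. If the reference genes amplified normally, treat them as censored at the assay's detection limit, with each sample's ΔCt limit being that Ct minus its reference Ct. Poor reference amplification means a failed sample. A censored mixed model in brms can handle this, with all three visits as outcomes so that undetected baselines count too. Report detection rates by arm and visit, and use detected versus undetected as a simpler sensitivity analysis.

Follow the protocol's primary endpoint if there is one. Otherwise, choose the main visit on clinical grounds, say it wasn't prespecified, and apply Benjamini-Hochberg correction across the target genes. Show individual patient trajectories alongside the estimates, because with about 13 per arm, a non-significant result may still be compatible with a sizeable effect. Before fitting anything, check that plate isn't confounded with arm or visit.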